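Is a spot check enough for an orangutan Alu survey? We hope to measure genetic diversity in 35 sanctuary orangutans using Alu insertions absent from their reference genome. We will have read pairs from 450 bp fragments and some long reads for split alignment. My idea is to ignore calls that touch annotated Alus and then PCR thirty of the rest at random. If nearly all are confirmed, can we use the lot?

No, because thirty random assays can easily miss a small class of bad calls. In humans, candidates near 7SL RNA annotations are often false, going by PCR of gene-interrupting calls without matched controls. Pairs flanking reference Alus also mimic insertions, going by alignment inspection. Whether this carries over to orangutans is unsettled, but they have both Alu and 7SL, so assume it does.

For pairs, mask 450 bp around reference Alus and require two fragments at each breakpoint, pooled across animals. For long split reads, skip that mask and require one fragment across either breakpoint. Merge within 100 bp, favoring split-read positions. Then exclude everything within 200 bp of 7SL, which you will find under srpRNA in RepeatMasker and not under Alu. PCR gene-interrupting candidates separately from your thirty.

To fit the widths to your species, plot unmasked call density against distance to each annotation, by evidence type. Expect any excess close to the annotations. PCR a few calls from it, extend the mask across it if they prove false, and calculate diversity from the sites that remain.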